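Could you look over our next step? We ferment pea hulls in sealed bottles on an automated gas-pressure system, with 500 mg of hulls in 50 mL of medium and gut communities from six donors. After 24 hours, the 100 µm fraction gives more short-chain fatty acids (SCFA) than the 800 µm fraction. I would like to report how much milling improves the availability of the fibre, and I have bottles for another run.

Particles that supply no food can modestly raise SCFA production, and finer ones raise it more, even after 24 hours in 5% glucose. Your hull difference may therefore overstate the gain in availability.

Use the next run for washed glass beads of 100 and 800 µm, at 0, 0.5, 2.5 and 12.5 g per bottle. Above all, feed these cultures, because starvation would hide the effect. Give one series 5% glucose, including its bead-free bottles, and give another enough to roughly match your hulls' SCFA yield. Inoculate at 1% from overnight cultures of the same donors, and incubate anaerobically at 37°C for 24 hours.

Fit SCFA ~ bead size + bead mass + (1 | donor). Compare the fine-minus-coarse gaps for beads and hulls at similar surface area, using area = 6 × mass / (density × diameter). Any subtraction is approximate.

Glass can leach alkali, so check pH in sterile and inoculated bottles and try a second material. The matching and leaching checks are untested precautions. Results are mixed between laboratories, so let your own bottles establish the effect.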